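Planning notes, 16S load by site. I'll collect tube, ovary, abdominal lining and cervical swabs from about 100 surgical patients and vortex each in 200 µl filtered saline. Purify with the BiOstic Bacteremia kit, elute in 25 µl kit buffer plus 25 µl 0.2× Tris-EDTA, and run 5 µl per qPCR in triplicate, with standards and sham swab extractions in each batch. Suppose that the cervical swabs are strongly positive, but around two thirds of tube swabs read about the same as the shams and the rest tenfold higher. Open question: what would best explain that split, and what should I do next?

Following the DNA from the tube surface, I lose some cells in the swab, some free DNA if I pellet and discard the saline, and more on the column. Each reaction then receives a tenth of the eluate. Those losses could hide small loads, and strong cervical signals wouldn't reveal them. But they should mostly shift or smear the readings, so they explain two distinct groups poorly. The added EDTA is far too dilute to matter.

Could something besides tubal bacteria supply the extra signal? Shams lack human DNA, which some 16S primers amplify, so bloody swabs might read higher. Cervical material could also arrive during surgery or extraction. Only a trace would be needed, so I can't dismiss that from counts alone.

My likeliest reading is that most tubes carry too little bacterial DNA to distinguish from background, while about a third of the swabs really picked up a small amount, of unproven origin. Next I'd sequence the high swabs alongside shams and matched cervical and abdominal samples, confirming that the product is bacterial. I'd also check the split against batch, human DNA content, surgical route and uterine instrumentation. I'd report the low group as indistinguishable from background, which doesn't mean sterile.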